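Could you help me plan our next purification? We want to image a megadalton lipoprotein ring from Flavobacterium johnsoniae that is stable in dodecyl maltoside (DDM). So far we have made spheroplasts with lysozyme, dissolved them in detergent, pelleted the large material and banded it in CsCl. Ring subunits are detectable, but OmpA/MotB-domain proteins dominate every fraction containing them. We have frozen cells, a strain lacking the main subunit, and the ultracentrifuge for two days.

Lyse with detergent first, digest the resuspended high-speed pellet with lysozyme and EDTA, and then pellet it again. Spheroplast formation does not guarantee that the wall is gone. Leftover peptidoglycan probably links your contaminants into particles that travel with the rings, which further gradients are unlikely to fix.

1. Keep washed cells on ice for 45 minutes in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂ and 1% DDM, with nuclease and protease inhibitors.
2. Remove debris at 10,000 × g for 25 minutes at 4 °C.
3. Spin the supernatant at about 140,000 × g for 40 minutes at 12 °C.
4. Disperse the pellet thoroughly in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Hold it at 37 °C for 15 minutes. This is the crucial change, since the wall is now exposed and concentrated.
5. Repeat the high-speed spin and keep the pellet. The released contaminants should remain above it.
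6. Take the pellet up in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA. Add CsCl to 30% (w/v) and run at about 215,000 × g for 17 hours in a small swinging-bucket rotor.
7. Dilute each fraction in buffer with 500 mM NaCl and 0.5% DDM, then pellet and resuspend it to remove CsCl.

Screen by SDS-PAGE and negative staining, and identify the strong bands by mass spectrometry, because size alone can mislead. The rings should be missing from your deletion strain.

Support for this order is only qualitative, and timing has not been isolated from other variables, so put half your cells through the old procedure. If the subunits degrade, try a longer, cooler digestion. Before interpreting the structure, compare DDM with 0.3% lauryldimethylamine oxide, as paired rings may be artificially stacked. Loosely attached inner-membrane partners may also be missing.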